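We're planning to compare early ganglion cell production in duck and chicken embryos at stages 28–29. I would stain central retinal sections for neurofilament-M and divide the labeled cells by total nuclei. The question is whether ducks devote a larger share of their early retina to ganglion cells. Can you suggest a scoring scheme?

Score that fraction as a mixture of neuronal precursors and young neurons in both birds, however the cells look and wherever they sit. Neurofilament-M labels precursors of every neuronal class in central chick retina at these stages. Although that isn't established for duck, assume it applies.

For your ganglion cell fraction, try Islet1 with Prox1 to remove horizontal cells. Add choline acetyltransferase, because the earliest cholinergic amacrine cells also carry Islet1 and lack Prox1. At matched stages and retinal positions, count cells positive for Islet1 alone, divide by total nuclei, and compare the species on that estimate.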